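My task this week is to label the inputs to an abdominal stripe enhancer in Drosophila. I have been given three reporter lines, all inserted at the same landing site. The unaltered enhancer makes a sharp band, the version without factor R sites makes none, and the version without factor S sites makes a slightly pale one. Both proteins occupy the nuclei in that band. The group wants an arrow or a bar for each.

Two arrows are tempting, but I would see the same thing if S were a strong repressor that R kept in check. I need both site sets mutated together, even though the R mutant is already blank.

I will stain the four lines in one batch, normalize to a co-stained reference, and subtract the R mutant's level from the double's. Clear recovery earns the S sites a bar, with another bar from the R sites onto that repression. Otherwise R may activate or counter something untested. Until then, I am drawing question marks.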